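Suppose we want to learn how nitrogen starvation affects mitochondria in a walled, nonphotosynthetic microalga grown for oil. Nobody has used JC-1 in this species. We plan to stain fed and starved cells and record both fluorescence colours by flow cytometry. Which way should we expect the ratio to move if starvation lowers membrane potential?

The usual derivation predicts a fall, but assumes that potential governs the signal. Potential concentrates dye, concentrated dye forms red aggregates, and monomers glow green, so R = red/green normally drops with depolarization. Yet the uncoupler CCCP can raise R in one strain of walled *Prototheca wickerhamii*, for unknown reasons. For our alga, expect neither direction in advance. In every run, calculate Q = R(CCCP)/R(vehicle). If Q is clearly below 1, with intact cells and no treatment fluorescence, read R normally. Otherwise, do not invert the scale, and report any shift as at most a possible mitochondrial perturbation of unknown direction.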